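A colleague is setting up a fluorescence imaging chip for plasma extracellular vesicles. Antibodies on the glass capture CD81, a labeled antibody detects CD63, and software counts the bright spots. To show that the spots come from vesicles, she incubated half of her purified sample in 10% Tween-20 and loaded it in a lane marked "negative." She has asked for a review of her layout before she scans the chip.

That lane could hold more spots than the untreated one. A scrap of membrane makes a spot as long as it has CD81 to anchor it and CD63 to light it up. Tween-20 probably divides vesicles into several such scraps, and at high concentrations it can double or nearly triple a two-marker signal.

She should make the negative lane by sonicating a detergent-free aliquot for about 20 minutes, keeping it cool. A short burst is unreliable, because the pieces must become so small that few hold both proteins. The first time, she should try 0, 5, 10, 20 and 30 minutes, loading equal inputs beside a buffer blank. From the spot counts, she can calculate (treated − blank)/(untreated − blank) and adopt the earliest time at which this fraction settles near zero. Separate CD81 and CD63 assays, if available, would check that the antigens survived.

Support for this advice is limited and comes from bead assays, so she should keep the Tween-20 lane, relabeled, to learn how her chip responds.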